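A radiochemist who finds fluorine-18 attached at the correct position might conclude that labelling changed nothing else. With amino acid esters, however, the heated reaction can also scramble handedness. Even a neutral eluting salt offers little protection, probably because it releases basic ions from the cartridge that held the fluoride.

Likewise, joining two amino esters through a sulfamide by heating with excess base can turn pure starting materials into several stereoisomers, probably through reversible loss of protons. In each case, conditions chosen for one transformation accomplish a second, at the expense of the intended form.

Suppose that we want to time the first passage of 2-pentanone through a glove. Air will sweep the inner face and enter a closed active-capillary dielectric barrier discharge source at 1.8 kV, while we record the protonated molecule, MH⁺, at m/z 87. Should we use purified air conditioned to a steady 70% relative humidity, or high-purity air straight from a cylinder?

Protonation is the intended transformation here, and the discharge supplies the forcing conditions. Any further reaction drains the signal at 87. Breakthrough would be noticed late or never, and the glove would seem more protective than it is.

The conditioned air is the better choice, for a reason particular to this source. Cylinder air may hold only a few ppm of water. Ionisation can then still proceed mainly by proton transfer, rather than by NO⁺ addition, but from an m/z 29 ion, probably N₂H⁺. The energy released fragments small ketones almost completely. Even without collision energy, the scan resembles a collision-induced spectrum of MH⁺, with 2-pentanone appearing strongly at 45. Total ion current can also fall more than tenfold, so simply following the fragment sacrifices sensitivity.

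Run the conditioned air for at least eight minutes before exposing the glove. Verify that a standard gives mainly 87 and its hydrate at 105, and keep the humidity unchanged throughout calibration and testing.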